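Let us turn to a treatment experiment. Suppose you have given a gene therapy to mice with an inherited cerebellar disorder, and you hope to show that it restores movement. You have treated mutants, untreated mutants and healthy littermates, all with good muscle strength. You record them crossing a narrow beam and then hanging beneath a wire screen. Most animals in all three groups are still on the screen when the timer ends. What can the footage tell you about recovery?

Your first instinct is probably to deduct a point whenever the back feet come off. But picture a healthy mouse up there. It roams, turns and sometimes swings by its front paws. An ataxic mouse keeps its feet hooked in and stops repeatedly, probably because it cannot afford to lose support. If your therapy works, your penalty could make recovery look like harm. And the stopwatch says little when almost everyone finishes.

So ask someone who does not know the groups to count occasions when the hindpaws leave and the forepaws stay. Tentatively, a rise means improvement. Clear misses and slips that end in an immediate drop get their own column.

Have that person count the stops and total their length as well. You hope these decrease. They often last under three seconds, so try a one-second threshold and settle it on coded pilot clips. Where hang times differ, divide by time on the screen.

The evidence for this reading is narrow. Run Spearman correlations against beam slips within each group, and if the swingers slip more, reconsider their releases as failures.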